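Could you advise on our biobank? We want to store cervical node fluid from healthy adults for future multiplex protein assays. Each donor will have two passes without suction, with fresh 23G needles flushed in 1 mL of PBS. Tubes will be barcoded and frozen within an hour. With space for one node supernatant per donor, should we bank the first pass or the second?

Bear in mind that you'll be storing about 99 parts buffer to one part sample. At such dilutions, collecting too little can cost more information than collecting some contaminant, because anything pushed below detection is lost.

The first pass appeals because the node is undisturbed, but it tends to recover less protein and to vary more between donors. Future users could mistake those gaps for real absences. The evidence comes from few people, and the idea that one puncture loosens tissue for the next remains untested.

Bank the first flush of the second pass. Use ice-cold PBS, spin at 400 g for five minutes, and freeze at −80°C without adding later, weaker flushes. Note any redness but keep the tube, since carried-over blood doesn't appear to explain the signal. So that users can check this, find room for a few donors' finger-prick blood, taken up in an identical needle and flushed the same way.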